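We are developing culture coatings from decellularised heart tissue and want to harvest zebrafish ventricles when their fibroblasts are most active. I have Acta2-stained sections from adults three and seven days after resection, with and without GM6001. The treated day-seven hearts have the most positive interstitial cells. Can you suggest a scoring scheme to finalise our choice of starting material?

Rank the conditions by fibroblast abundance and by postnb and fn1a/b expression in col1a2 reporter-positive, nonendothelial cells. Acta2 could select the wrong material: fibroblasts in resected zebrafish hearts activate without detectably inducing it, while the extra stained cells under GM6001 lack that reporter. The evidence is limited, so co-stain your own samples, exclude vessels, and divide double-positive cells by all Acta2+ cells. Expect a fraction close to zero. Do not label a batch "activated" or "myofibroblast-like" from its Acta2 score.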